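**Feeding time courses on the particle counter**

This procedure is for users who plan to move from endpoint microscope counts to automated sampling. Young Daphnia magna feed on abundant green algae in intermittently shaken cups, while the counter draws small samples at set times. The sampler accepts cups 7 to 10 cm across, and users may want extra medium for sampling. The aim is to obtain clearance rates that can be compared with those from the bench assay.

Use the bench assay's vessel, fill depth and mixing on the sampler whenever they fit. Daphnia swim more slowly and clear less in tall, narrow water than in the same volume spread shallow and wide. An accurate counter will faithfully record that difference.

1. **Measure internal diameter and water depth in both setups.** Volume alone is insufficient, because a few centimetres of deepening lowers clearance, whereas widening generally raises it.

2. **Keep withdrawals small, and do not simply top up the cup to allow for them.** Both sampling and overfilling change the depth.

3. **If you need more medium, try scaling both dimensions together.** Multiply each by the cube root of the volume ratio, which is 1.26 for a doubling. Water 7 cm wide and 4 cm deep becomes about 8.8 cm wide and 5 cm deep. Whether equal proportions give equal rates is still unknown, so scaled cups also go through the remaining steps.

4. **Write down the smallest difference that would affect your conclusions.** Without this limit, a noisy comparison can pass for agreement.

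5. **Run the old and new vessels simultaneously, with six grazed and six grazer-free vessels each.** Match animal size and density, food, light and mixing, and keep the algae suspended. Count both on one instrument so that counting method cannot contribute. Animals are essential, because oxygen and grazer-free densities can agree while grazing differs.

6. **Calculate one rate per grazed vessel.** Fit the natural logarithm of cell density against time, subtract the grazed slope from its setup's mean grazer-free slope, and multiply by volume per animal. The subtraction allows for algal growth.

7. **Act on the confidence interval for the difference.** If it excludes differences as large as your limit, use either vessel under these conditions. If it is inconclusive, add replicates. If the difference matters, include geometry as a factor or keep the bench vessel for the whole project.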